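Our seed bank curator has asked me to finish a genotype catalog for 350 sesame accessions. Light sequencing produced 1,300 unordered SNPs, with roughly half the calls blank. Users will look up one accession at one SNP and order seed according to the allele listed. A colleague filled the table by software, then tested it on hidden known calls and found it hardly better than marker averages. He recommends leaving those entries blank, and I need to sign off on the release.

Is poor recovery a fair reason to reject these values? I know one setting where it is not. When a sparse matrix feeds genomic prediction, the model pools information over many markers, and an imputer with near-zero recovery R² can still improve trait predictions. There I would choose by cross-validating the trait.

Here, though, someone will read a single cell and order seed. Nothing gets pooled, and no trait is being predicted. The individual call is the product, so hiding known calls tests exactly what matters. My colleague's reading is right, and I will finish with an ordinary validation.

1. I will preserve the original table and apply our normal quality filters to the observed calls, remembering that shallow reads can miss heterozygotes.
2. I will hide a small random share of confident calls and rerun the imputation, repeating with fresh masks so that each marker is tested adequately.
3. For every marker, I will calculate R² = 1 − sum((true − imputed)²)/sum((true − mean)²). Zero means that the software does no better than inserting the average.
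4. I will look for exceptions to the poor overall result, since a SNP with a strongly correlated partner may be recovered well. For those, I will also check how often predicted carriers of the rarer allele truly carry it. Overall agreement can look excellent just from guessing the common allele.
5. I will release estimates only for markers meeting an error limit agreed with the curator beforehand, and mark them clearly as imputed. All other gaps will remain blank.
6. I will tell users that a missing genotype important to their work needs a direct assay or deeper sequencing.

If no marker passes, the catalog goes out with observed calls alone.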